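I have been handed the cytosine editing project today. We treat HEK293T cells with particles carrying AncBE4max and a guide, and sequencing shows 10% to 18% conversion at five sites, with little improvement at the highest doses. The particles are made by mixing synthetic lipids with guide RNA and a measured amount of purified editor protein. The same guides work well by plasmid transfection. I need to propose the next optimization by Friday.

I will start with the usual titration of lipid against editor-guide complex, measuring encapsulation and editing. Weak particle delivery would make me suspect native Gag codons if human producer cells had to translate the editor as an MLV Gag fusion, since that sequence can restrict supply. Our editor goes in as purified protein at a known amount, so there is no Gag to recode. Ordinary formulation work is right here. I will also confirm that the protein is active, check uptake and viability, and compare the best mixtures at equal protein doses across all five sites.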